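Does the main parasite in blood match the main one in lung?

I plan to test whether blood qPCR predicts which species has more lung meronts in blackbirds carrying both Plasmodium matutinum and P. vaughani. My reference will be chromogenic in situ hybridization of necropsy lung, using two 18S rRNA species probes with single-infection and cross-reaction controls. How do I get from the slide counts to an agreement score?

A quick agreement score could blame the blood assay for errors in your lung reference. In co-infected blackbirds, these two probes can pass their controls and still label fewer meronts between them than a genus probe does. Percentages based on their sum conceal the gap and may favor the wrong species.

Check the reference in every bird first:

1. Take four consecutive lung sections, each 1–2 µm thick.
2. Put a Plasmodium genus probe on the first and fourth, the matutinum probe on the second and the vaughani probe on the third. Run them together. Overnight at 40 °C with 1 ng probe per 100 µl is workable.
3. Count several matching regions to obtain A for matutinum, B for vaughani and the genus mean G.
4. If meronts are plentiful and A + B closely matches G, use ordinary shares. If the sum is higher, investigate cross-hybridization and genus staining. Sparse counts decide nothing.
5. If the sum is consistently lower, by more than the genus slides differ, report 1 − (A + B)/G as unassigned. Give matutinum a share from A/G to 1 − B/G, and vaughani a share from B/G to 1 − A/G.

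Is this certain to give you a correct reference? No. It is the first thing to try, but how well it performs in tissue has not been established. The arithmetic requires specific species probes and a genus probe that finds essentially every meront. It also cannot tell you whether the gap comes from lower sensitivity or from meronts lacking the species targets, although the bounds hold either way.

For birds with a gap, name a predominant lung species only when its lower bound is clearly above half. Score agreement among the birds you can classify, and report the number left unresolved beside that score.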